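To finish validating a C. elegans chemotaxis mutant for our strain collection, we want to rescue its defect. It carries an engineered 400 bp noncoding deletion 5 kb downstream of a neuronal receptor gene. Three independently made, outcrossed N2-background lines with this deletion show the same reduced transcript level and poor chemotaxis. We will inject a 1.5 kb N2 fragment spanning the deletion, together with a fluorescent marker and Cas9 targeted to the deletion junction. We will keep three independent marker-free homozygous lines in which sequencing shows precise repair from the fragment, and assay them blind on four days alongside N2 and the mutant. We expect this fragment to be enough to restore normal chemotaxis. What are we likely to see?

The first issue is whether the deletion causes the defect. Three independently made, outcrossed lines share the same reduced transcript level and poor chemotaxis, so an unrelated background mutation is very unlikely. The simplest explanation is loss of a regulatory element, probably an enhancer of the receptor gene.

The next issue is whether a fragment lacking the gene can rescue. An enhancer acts in cis, so it would not be expected to help from an extrachromosomal array. Here, however, Cas9 cuts the mutant chromosome and the fragment serves as a repair template. Precise repair returns the missing 400 bp to their native position and recreates the N2 locus. The fragment therefore needs neither a promoter nor coding sequence.

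The repair is also feasible. Subtracting 400 bp from 1.5 kb leaves about 1.1 kb of flanking homology, which is ample in C. elegans. Restoring the sequence splits the junction target, protecting the repaired allele from further cutting, and sequencing excludes imprecise events.

Something could still differ from N2 after repair. An array might disturb behaviour, but the retained lines are marker-free. An off-target mutation might affect one line, but is unlikely to be shared by three independent ones. Persistent low expression would require a heritable silent state, whereas neuronal enhancer activity is established afresh as each animal develops, and nothing stated points to germline silencing. Blind assays on four days alongside N2 and the mutant cover scoring bias and daily variation.

None of these risks changes the expectation. The three repaired lines are likely to show chemotaxis at or near the N2 level, clearly better than the mutant, and the rescue should go ahead as planned.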